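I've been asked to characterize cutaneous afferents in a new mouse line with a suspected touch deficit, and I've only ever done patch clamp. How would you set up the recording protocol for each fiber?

I'd use the ex vivo skin-nerve preparation and run every fiber through the same sequence: find it, measure conduction velocity, estimate threshold, then apply controlled stimuli. Use the saphenous nerve for hairy skin, which is easiest to learn, or the tibial if the deficit is on the sole. Superfuse with oxygenated synthetic interstitial fluid at about 32°C, and tease filaments onto a wire electrode under mineral oil. Unlike in patching, you identify your cell by its waveform, so split filaments until one unit stands clear and always save raw traces.

Find the receptive field with a blunt glass rod, then stimulate it electrically and divide distance by latency. In mice, the usual cutoffs are above 10 m/s for Aβ and below about 1.2 m/s for C fibers, with Aδ between. Take a rough von Frey threshold at the most sensitive spot, then center a force-controlled probe about 0.8 mm wide there.

Record 30 to 60 seconds of baseline, then take threshold as the force at the first evoked spike on a continuous ramp. Neighboring von Frey hairs differ about twofold, so matching medians can hide a real shift between genotypes. Pilot 0 to 100 mN over 10 seconds, slower if units fire immediately, then keep rate and tip identical across genotypes. Rapidly adapting units may need faster ramps.

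Follow with about six ascending steps lasting 5 to 10 seconds, a minute apart. Roughly 1 to 100 mN suits touch receptors, extending to 200 or 300 mN for nociceptors. For touch receptors, add several ramp speeds and vibration at about 5 to 100 Hz, because a deficit may appear only during movement. Classify units as rapidly or slowly adapting Aβ, D-hair, A-mechanonociceptor or C, and count ramp and hold spikes separately. Allow about 20 minutes per fiber.

Mechanical searching misses fibers that have lost sensitivity altogether, which could be your phenotype. In a subset, identify units by electrically stimulating the nerve first, then count how many lack a mechanical receptive field.

Practice on wild types, then record blind against littermates, aiming for 15 to 20 fibers per class of interest from at least five mice per genotype, and account for mouse in the analysis. If the afferents look normal, check innervation density before looking centrally.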